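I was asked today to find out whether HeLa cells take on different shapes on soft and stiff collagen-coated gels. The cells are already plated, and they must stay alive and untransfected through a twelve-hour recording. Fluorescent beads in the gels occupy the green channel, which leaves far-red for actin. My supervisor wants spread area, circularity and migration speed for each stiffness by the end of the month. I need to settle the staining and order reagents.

The usual choice would be SiR-actin, with verapamil if the labelling looked patchy, but that could change the very shapes I am measuring. SiR-actin grips and stabilises filaments. HeLa cells can develop blebs and aggregates after six hours at just 100 nM, and with verapamil they can bleb within an hour. Going down to 30 nM would give me little signal after two hours.

Circularity is 4π × area / perimeter², so if blebs added 10% to the perimeter at constant area, I would lose about 17%. I cannot assume that such an error would be equal on both gels.

I will order SiR-XActin instead. Despite the similar name, it is another compound, with about a hundredfold weaker binding, and it labels HeLa cells evenly with less disturbance.

I will add it to the medium at 1 µM, with no verapamil, and give it about two hours at 37°C. Then the dishes will go straight onto the microscope unwashed. The probe leaves cells quickly, so any top-up medium must contain it too. While it is present, the signal should last the whole recording.

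First I need a fourteen-hour pilot to cover loading plus imaging. On each gel I will try 0.5 µM, 1 µM and solvent alone, and keep the lowest dose that outlines most of the cells I can see in transmitted light. I will compare circularity and blebbing against the solvent dishes in that same channel, then search the far-red images for clumps and thickened fibres.

A little polar blebbing in anaphase will not worry me, but blebs throughout rounding or across many interphase cells will. Normal division times will not be enough to pass. The published support comes from the probe's makers, and the circularity error is a geometric expectation, so my own controls have to decide.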